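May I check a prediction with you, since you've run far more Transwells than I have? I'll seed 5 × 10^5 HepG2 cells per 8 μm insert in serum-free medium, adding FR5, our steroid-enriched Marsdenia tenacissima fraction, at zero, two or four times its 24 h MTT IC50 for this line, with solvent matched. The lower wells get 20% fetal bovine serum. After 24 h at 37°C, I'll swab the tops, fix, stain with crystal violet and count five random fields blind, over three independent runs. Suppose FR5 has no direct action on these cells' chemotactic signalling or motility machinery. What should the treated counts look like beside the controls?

Your count records how many cells are attached beneath the membrane at 24 h, so it depends on survival and adhesion as well as movement. The main risk is that FR5 removes cells that would otherwise have crossed. At the IC50, the MTT signal is already halved over this same period, and you are using two and four times that dose. With a simple dose-response slope of one, roughly a third and a fifth of the signal would remain. MTT also reflects metabolism and growth, so these aren't exact survival figures, but the effect is large enough to dominate. Serum-free medium may worsen it by leaving more steroid unbound.

I would therefore expect treated counts well below the controls, lowest at four times the IC50 and possibly near zero, even with no direct action on motility. It will look like dose-dependent inhibition of migration.

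To test migration itself, choose doses that retain about 90% or more of viable cells over 24 h under matching medium and density, confirmed by direct live-cell counts in parallel wells. Only a fall in migration clearly exceeding the fall in viable cells would support a specific effect.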